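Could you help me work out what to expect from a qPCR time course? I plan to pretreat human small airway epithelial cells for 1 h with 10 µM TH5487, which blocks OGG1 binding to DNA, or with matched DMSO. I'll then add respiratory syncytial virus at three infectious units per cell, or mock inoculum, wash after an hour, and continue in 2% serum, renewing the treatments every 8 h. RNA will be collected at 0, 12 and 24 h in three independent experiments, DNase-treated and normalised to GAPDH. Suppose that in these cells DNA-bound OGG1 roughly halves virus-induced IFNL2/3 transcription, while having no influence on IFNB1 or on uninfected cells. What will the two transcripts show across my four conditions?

TH5487 keeps OGG1 off DNA, so it should relieve the twofold restraint on IFNL2/3, but only where the virus has induced transcription. Pretreatment and renewal every 8 h should maintain that inhibition.

Extra interferon lambda could in principle suppress the virus and so reduce the stimulus for both genes. However, three infectious units per cell infects roughly 95% of cells at the outset, and 24 h covers mainly the first replication cycle. A twofold increase in interferon that arrives after infection is established is unlikely to alter that stimulus much.

Expect both transcripts to be low or near the detection limit in all groups at 0 h, and to stay there in mock cells with either DMSO or TH5487. In infected cells, both should be induced by 12 h and probably be higher at 24 h. IFNB1 will rise about equally with DMSO and TH5487, while IFNL2/3 will be up to roughly twice as high with TH5487, about one cycle earlier after GAPDH normalisation.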